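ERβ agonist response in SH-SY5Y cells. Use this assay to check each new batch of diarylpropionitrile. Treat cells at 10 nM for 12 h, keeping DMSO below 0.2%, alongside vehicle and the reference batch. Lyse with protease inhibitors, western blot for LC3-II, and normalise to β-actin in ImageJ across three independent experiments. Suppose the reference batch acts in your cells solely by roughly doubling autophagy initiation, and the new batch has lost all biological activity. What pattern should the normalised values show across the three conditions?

I start from what sets the amount of LC3-II: it is made as autophagosomes form and removed as they mature and are degraded in lysosomes. A stronger band at one time point could therefore mean either more formation or blocked clearance. That would matter if I were trying to establish an unknown mechanism, but here the reference acts solely on initiation and the new batch does nothing. Neither blocks clearance, so that ambiguity cannot produce a false result in this comparison.

I also wonder whether rapid turnover could hide the reference response, making an active batch look like a dead one. If formation doubles and each autophagosome lasts about as long as before, the LC3-II pool should move towards twice its original size. For it to stay flat, that lifetime would have to roughly halve, and nothing in the stated action speeds up clearance. Twelve hours should be ample for the pool to adjust. Some LC3-II on other membranes, together with blot background, could shrink the measured change, but is unlikely to erase it. A lysosomal inhibitor would be needed to demonstrate flux, though not to tell these two batches apart.

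With the LC3-II to β-actin ratio for vehicle set to 1, I expect the reference batch to be clearly higher, at roughly 1.5 to 2, and the new batch to stay at about 1, indistinguishable from vehicle. The raised reference value shows that the cells were responsive, so the new batch would correctly fail the check.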